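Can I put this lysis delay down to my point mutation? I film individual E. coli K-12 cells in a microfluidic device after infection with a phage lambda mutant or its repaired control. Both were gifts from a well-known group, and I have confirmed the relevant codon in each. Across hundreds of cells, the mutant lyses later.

The natural move is to test the two lysis-time distributions, but that shows only that the stocks differ. Passage, plaque picking and tube mix-ups can leave even a reputable pair a dozen or more protein-altering mutations apart, and filming more cells just reproduces their effects. Sequence the entire genomes of the stocks you loaded and compare their variants against one reference. If only your codon differs, attribute the delay to it. Otherwise, rebuild from one clone, resequence and film again. Until then, report the delay with other mutations unexcluded.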